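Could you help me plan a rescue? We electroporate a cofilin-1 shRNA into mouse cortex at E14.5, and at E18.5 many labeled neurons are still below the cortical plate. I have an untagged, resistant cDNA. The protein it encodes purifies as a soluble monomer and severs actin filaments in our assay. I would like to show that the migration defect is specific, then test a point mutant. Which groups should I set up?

A standard add-back of cofilin-1 alone is the right design. The thing I check first is whether the target needs another subunit to stay soluble or work. Such proteins can fail to rescue unless the partner is co-expressed, making a real phenotype look off-target. Yours is soluble and active as a monomer, so that concern does not apply.

1. Set up non-targeting shRNA with empty vector, cofilin-1 shRNA with empty vector, and cofilin-1 shRNA with the resistant cDNA. Add non-targeting shRNA with the cDNA to detect overexpression effects. Keep the marker and total DNA constant.
2. Before surgery, confirm in cultured cells that the hairpin depletes endogenous cofilin-1 and spares your construct.
3. Drive the cDNA from a promoter active in the same cells and at the same stage as the hairpin.
4. Try several plasmid doses and choose the lowest that gives full rescue. Too much cofilin can itself disturb actin turnover and migration.
5. Keep your E18.5 collection, since a delay may disappear after birth. Count labeled neurons by zone in matched sections, blind to group. Use embryos from several litters, and treat each embryo as one replicate.
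6. Compare the rescue with both knockdown and control. Recovery to control positioning supports a specific effect.
7. Once wild-type rescue works, test the mutant at a comparable protein level. Check its solubility and severing activity too, since plasmid expression can compensate for a mild defect.

If wild-type cofilin-1 is present in the right cells at a suitable level and still gives no recovery, take the usual off-target explanation seriously. Move to an independent hairpin before spending animals on the mutant.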